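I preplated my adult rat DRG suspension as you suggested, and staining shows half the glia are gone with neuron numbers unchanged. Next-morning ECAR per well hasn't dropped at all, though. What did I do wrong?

Probably nothing. The preplating worked, but you may not have needed it. I would consider these explanations in order:

1. The neurons supply most of the signal. They are so much larger than glia that they can dominate ECAR in overnight cultures at only about 10% of cells. Their respiration also acidifies the medium through CO2. Inject rotenone and antimycin A at 0.5 µM each, then 50 mM 2-deoxyglucose, and calculate CO2-corrected proton efflux to isolate glycolysis.
2. Variation between preps hid the drop. If you compared different days, repeat with one split suspension on one plate.
3. The difference had narrowed by morning. If you stained at plating, stain the assay wells after the run instead, since attachment and survival alter the mix.
4. ECAR is too close to background to show a change. If it barely exceeds the blanks, seed more densely and keep HEPES at 5 mM or less.

One uncoated plate can test all four. Run untreated and preplated cells at matched neuron numbers, alongside untreated sister wells washed repeatedly shortly after plating to remove the weakly attached neurons. Assay next morning, then count neurons and glia, confirming that the washed wells kept plenty of glia. Washed ECAR divided by untreated ECAR, scaled to equal glial counts, estimates the glial share. It is approximate, since satellite glia can leave with the neurons.

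If that share is too small to explain the effect you are studying, skip preplating. Otherwise, try magnetic depletion with a sensitive lactate assay, allowing for some loss of large neurons.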